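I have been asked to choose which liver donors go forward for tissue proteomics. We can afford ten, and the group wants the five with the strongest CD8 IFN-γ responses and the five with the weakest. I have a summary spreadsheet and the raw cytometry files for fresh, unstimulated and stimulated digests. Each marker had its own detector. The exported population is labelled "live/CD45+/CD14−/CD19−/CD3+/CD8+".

Sorting the spreadsheet would be quick, but that CD14-negative step worries me. Liver CD8 T cells can wear CD14, apparently taken from myeloid cells, and those cells are unusually good at making IFN-γ. A donor with plenty of them could land wrongly in my weak group.

Fortunately, CD14 was recorded separately. I will regate on lymphocyte scatter and strict singlets, keep the other gates, and move CD14 to the end. I need a fluorescence-minus-one or isotype control for its boundary, and confirmation that Fc block was used. Larger size or brighter CD45 would make me suspect doublets.

The fresh files give me f, the CD14-positive fraction. The stimulated files give p and q, the responding proportions with and without CD14. I will rank on fp + (1 − f)q, keeping unstimulated values alongside. The spreadsheet holds only q, so each entry is short by f(p − q).

Not every lab finds many of these cells. I will check our fractions and see whether the chosen ten actually change before sending any tissue.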